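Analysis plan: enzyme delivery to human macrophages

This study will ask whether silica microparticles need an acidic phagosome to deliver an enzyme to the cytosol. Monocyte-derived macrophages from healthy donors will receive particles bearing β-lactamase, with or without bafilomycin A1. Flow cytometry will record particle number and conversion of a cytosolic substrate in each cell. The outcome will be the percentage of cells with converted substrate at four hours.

**Treatments.** Each donor's cells will receive vehicle, bafilomycin or ammonium chloride. Two arms could mislead: in mouse MutuDC cells, 0.5 µM bafilomycin leaves slight acidification and allows saporin escape, while ammonium chloride abolishes the readout. That pattern varies among laboratories and is not established for human macrophages or this cargo, so we will check for it.

**Verification of pH.** This measurement will govern interpretation. We will follow pHrodo-labelled particles in every arm for the full four hours, alongside standards clamped with ionophores at neutral pH and about pH 6.5. If the standards overlap, we will improve the measurement before continuing. Brightness above the neutral standard, beyond replicate scatter, will count as continuing acidification.

**Dose selection.** Our starting ammonium chloride dose will be the lowest that keeps pHrodo flat. We will verify enzyme release and reporter function at that concentration.

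**Sensitivity.** Particles will be coated with enzyme from 1 to 0 mg/mL, made up to 1 mg/mL protein with BSA. The resulting curve will show how much cargo can be lost before the outcome detectably changes.

**Comparison.** We will analyse cells containing one particle and report each drug's difference from vehicle, paired by donor, with a confidence interval.

**Decision rules.** If bafilomycin blocks delivery, we will report that inhibition directly. A block by ammonium chloride alone will not count as proof of an acid trigger, since swelling, changed trafficking or reduced release might also produce it. If delivery persists with mild acidification, we will state only that strong acidification is not required. If it persists in phagosomes verified as neutral throughout, we will report acidification as dispensable within the measured sensitivity.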